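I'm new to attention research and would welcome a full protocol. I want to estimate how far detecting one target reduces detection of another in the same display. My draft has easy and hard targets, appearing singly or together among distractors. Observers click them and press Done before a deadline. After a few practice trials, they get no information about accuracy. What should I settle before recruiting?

You are estimating subsequent search misses, and your most important decision is what observers expect. Describing the displays as having "one or two targets" makes the first find obligatory and the second optional. People then search longer when empty-handed, which raises the single-target baseline while leaving dual-target accuracy nearly unchanged. The estimate can become a few times larger. Do not count on this fading with experience, since an unnoticed target gives observers little reason to revise their beliefs.

1. Keep an empty display plausible. Use something like "There may be zero, one or two targets. Select any you see, then press Done." Remove guarantees from all other materials, and make Done work without a selection. Include some target-free displays so nobody is misled.

2. Equate the stimuli. Copy each two-target display twice, substituting a distractor for the easy target in one copy and the hard target in the other. Assign the versions to different blocks.

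3. Score observers individually. Calculate E × H − B, where E and H are hit rates for easy and hard targets shown alone, and B is the proportion of two-target trials with both found. E × H is what independent detection predicts.

4. Pilot for willingness to give up. Compare total durations of single-target hits and misses, setting timeouts to the deadline. Similar durations are reassuring. Much longer misses, frequent timeouts and extra false clicks suggest that your wording or interface needs revising.

5. Report the instructions verbatim, along with E, H and B. When estimates differ between groups, identify which term changed, because a higher baseline alone does not establish worse second-target detection.

If you are modelling a real task that guarantees a target, preserve that guarantee and restrict your conclusions accordingly. Expect wording to matter less with feedback on every trial or near-perfect single-target accuracy. The supporting evidence is limited and does not cover untimed search or statements such as "targets are rare". No phrasing removes expectations entirely, so check your own pilot.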